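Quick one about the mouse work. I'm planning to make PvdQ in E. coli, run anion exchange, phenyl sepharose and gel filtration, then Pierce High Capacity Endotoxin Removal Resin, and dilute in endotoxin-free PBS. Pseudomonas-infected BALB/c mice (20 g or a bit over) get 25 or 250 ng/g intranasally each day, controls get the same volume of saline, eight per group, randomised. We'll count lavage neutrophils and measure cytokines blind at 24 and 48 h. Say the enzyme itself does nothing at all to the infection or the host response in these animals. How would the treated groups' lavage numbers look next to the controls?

They should look like the controls, with neutrophils and cytokines raised by the infection in all three groups and differing only by mouse-to-mouse scatter.

The thing that could separate them is endotoxin carried over from E. coli, since the saline group wouldn't get any. But your doses are only about 0.5 and 5 μg of protein per mouse. After three columns and the removal resin, I'd expect roughly 10 EU/mg or less. Even a disappointing prep at 100 EU/mg would deliver just 0.5 EU at the top dose, or roughly 0.05 ng of LPS. It generally takes nanograms or more to draw appreciable numbers of neutrophils into a healthy mouse lung, and these lungs will already be responding to live Pseudomonas and its own LPS. To add visibly to that, your protein would have to be orders of magnitude dirtier than this purification should leave it.

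So with an inert enzyme, expect overlapping counts and cytokine levels at both 24 and 48 h, with no trend by dose.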